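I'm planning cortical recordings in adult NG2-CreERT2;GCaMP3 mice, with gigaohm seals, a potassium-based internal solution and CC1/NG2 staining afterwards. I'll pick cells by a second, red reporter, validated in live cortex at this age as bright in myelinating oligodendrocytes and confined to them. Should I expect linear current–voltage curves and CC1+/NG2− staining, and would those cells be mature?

People often fear that a straight curve merely reflects a leaky seal, but your gigaohm requirement addresses that.

A familiar profile can also mislead when the sampled pool contains a second population that shares it. Premyelinating oligodendrocytes share yours, and because GCaMP3 wanes with maturity, linear cells chosen by green fluorescence are most likely still differentiating, even months after induction.

That error needs premyelinating cells among the candidates. Yours are chosen in the red channel, by a label already shown to exclude them in this tissue and at this age, so green brightness has no say. Expect linear, CC1+/NG2− cells, run the recordings as designed, and report them as mature, myelinating oligodendrocytes.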